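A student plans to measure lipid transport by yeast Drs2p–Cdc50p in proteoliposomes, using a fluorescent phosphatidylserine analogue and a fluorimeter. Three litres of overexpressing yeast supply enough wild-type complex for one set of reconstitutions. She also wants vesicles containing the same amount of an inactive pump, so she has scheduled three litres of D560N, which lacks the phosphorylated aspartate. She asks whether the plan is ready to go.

Make E342Q as well, and use it for the control vesicles.

**1. Why is E342Q the better choice?**

D560N sharply lowers expression of both Drs2p and Cdc50p, so three litres will probably leave her far short. Her control vesicles would then differ in protein content as well as activity. E342Q blocks dephosphorylation, retains Cdc50p and purifies at wild-type levels. It should still become phosphorylated, which is acceptable in a transport control.

**2. How should she decide how much to grow?**

There is no established fold loss to plan around. She should grow small cultures together and blot equal amounts of membrane protein for both subunits. She should then compare pilot eluates from equal culture volumes against wild-type dilutions. If r is the mutant's yield per litre divided by the wild type's, she needs 3/r litres.

**3. What should she verify before reconstituting?**

Both subunits should be present in wild-type amounts. With phosphatidylserine present, background ATP hydrolysis should resemble the wild type's and should not rise when phosphatidylinositol-4-phosphate is added. The mutant should also fail to rescue a DRS2 deletion strain.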